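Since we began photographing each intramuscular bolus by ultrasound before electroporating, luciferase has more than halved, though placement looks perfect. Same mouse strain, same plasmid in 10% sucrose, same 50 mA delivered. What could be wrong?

My best bet is the delay that imaging adds between injection and pulsing. Fresh sucrose conducts poorly, so a fixed 50 mA produces a strong field right where the DNA sits. While you take the picture, tissue ions enter the bolus and probe pressure spreads it. Resistance falls, and the same current produces a weaker field, however good the placement. In mouse muscle even a minute can cost you expression, and the advantage can be gone within about five, even with a large bolus.

The other strong candidate is ultrasound gel. A film between the electrodes can carry current across the skin while the pulser still reports 50 mA delivered. Remove it with water-dampened gauze and dry the leg thoroughly.

Compare voltage or impedance records from before and after you introduced imaging. Either problem should lower the readings. To separate them, try three conditions with four or five muscles each: immediate pulsing without imaging, your usual imaging delay without gel or probe, and gel applied and wiped as usual before injecting and pulsing immediately. Use one DNA batch, record voltages and read luciferase on your usual day. If only the delayed group drops, it is timing, and if only the gel group drops, it is residue. If neither does, suspect probe pressure. If even the immediate group is low, check the luciferin, plasmid prep and electrodes.

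For routine work, have the electrodes ready and pulse at a fixed interval, ideally within about ten seconds of injection. Since your placement is good, you could reserve ultrasound for occasional practice injections. If every bolus needs a picture, try taking it after pulsing. I wouldn't raise the current to compensate, since restoring the old timing is easier and less likely to injure the muscle.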